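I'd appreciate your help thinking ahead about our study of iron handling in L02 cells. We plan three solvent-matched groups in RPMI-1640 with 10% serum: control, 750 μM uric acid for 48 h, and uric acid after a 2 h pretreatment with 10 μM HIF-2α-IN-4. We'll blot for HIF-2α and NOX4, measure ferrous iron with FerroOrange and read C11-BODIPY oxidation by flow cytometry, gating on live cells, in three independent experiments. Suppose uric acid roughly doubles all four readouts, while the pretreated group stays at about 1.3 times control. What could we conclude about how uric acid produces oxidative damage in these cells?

Going from 2 to 1.3 times control, we lose about 70% of each increase. This inhibitor reduces HIF-2α translation, so the weaker HIF-2α band fits its intended action.

Could it protect through iron independently? It promotes IRP1 binding to the iron-responsive element in HIF-2α mRNA, so we should consider other IRP1 targets. However, broader IRP1 activation would increase iron uptake and reduce storage and export, tending to raise labile iron. We see a fall, making that route an unlikely explanation, although other off-target actions remain possible.

We also lack an inhibitor-only group. If the drug lowered baseline to 0.65, uric acid could still double it and give 1.3. That is plausible for HIF-2α itself, but we would need a similar drop in all four readouts, including basal probe oxidation, which is less likely.

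We would conclude that uric acid probably promotes lipid peroxidation partly through HIF-2α, with accompanying increases in NOX4 and ferrous iron. We could not yet order NOX4 and iron, show that either causes the oxidation, or claim ferroptosis from live-cell measurements. An inhibitor-only arm and HIF-2α knockdown would strengthen the attribution, while NOX4 knockdown and iron chelation would test the downstream links.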